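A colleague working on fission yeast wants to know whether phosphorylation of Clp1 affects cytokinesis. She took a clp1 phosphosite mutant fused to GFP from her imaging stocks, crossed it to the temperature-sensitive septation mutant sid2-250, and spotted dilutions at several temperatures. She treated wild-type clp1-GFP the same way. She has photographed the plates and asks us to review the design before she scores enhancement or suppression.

Double-mutant growth reflects the whole allele, and a tag can reverse an interaction. In budding yeast, Myc-tagged net1-6cdk reportedly worsens mitotic exit mutants that the untagged allele suppresses. Her wild-type fusion cannot reveal effects needing both GFP and the substitutions. She should introduce only the substitutions scarlessly at native clp1, sequence through the stop codon, and repeat the cross and spotting. The precedent is one allele, with partly unpublished evidence, so GFP may be harmless here. Comparing mutant and wild type, each with and without GFP, would tell her.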